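A single disulfide bond holds a rabeprazole-type probe to its protein target. Free thiols nearby can attack that bond and carry the probe to another subunit. On a gel, the real target then looks faint and its partner looks labeled.

In marmosets, a male can have fluorescent sperm although their DNA tests negative for the transgene. Immune cells received from a transgenic littermate before birth possibly supply the protein. The mechanisms differ, but in neither case does bearing a label prove being its original owner.

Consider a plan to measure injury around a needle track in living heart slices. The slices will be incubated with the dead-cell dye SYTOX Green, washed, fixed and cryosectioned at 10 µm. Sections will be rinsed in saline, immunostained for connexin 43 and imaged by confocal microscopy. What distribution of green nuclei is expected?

Predicting a thin rim assumes that no cell acquires the label later. The injured cells are its original owners here, while healthy muscle stands where the partner subunit and the sperm did. Any transfer would inflate the wound.

In tumor slices, SYTOX Green can remain localized through fixation and sectioning but reach all nuclei upon hydration, probably because residual dye meets universally permeable cells. Widespread green is therefore plausible in heart, and viewing one spare section dry and then wet should settle it. Record the injury on air-dried sections before the saline rinse, with no mountant. Then immunostain, and register the connexin image to that record by the needle hole and tissue edges.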